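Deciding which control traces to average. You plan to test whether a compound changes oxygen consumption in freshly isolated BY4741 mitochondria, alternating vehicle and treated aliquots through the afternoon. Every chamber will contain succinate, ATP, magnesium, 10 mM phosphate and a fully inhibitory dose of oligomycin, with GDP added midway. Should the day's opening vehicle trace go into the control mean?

Include it, and average the vehicle traces as usual. An opening trace needs separate handling when fresh wild-type yeast mitochondria can phosphorylate the ADP made from GDP and ATP. GDP then roughly doubles respiration on the first run and adds only about a quarter later, which inflates a pooled control.

Your chambers all contain oligomycin, which blocks phosphorylation. In this high-phosphate medium, that leaves no GDP stimulation in any trace, so there is no oversized response to set aside. Treat the vehicle traces as technical replicates and compare the treated rates with their mean.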